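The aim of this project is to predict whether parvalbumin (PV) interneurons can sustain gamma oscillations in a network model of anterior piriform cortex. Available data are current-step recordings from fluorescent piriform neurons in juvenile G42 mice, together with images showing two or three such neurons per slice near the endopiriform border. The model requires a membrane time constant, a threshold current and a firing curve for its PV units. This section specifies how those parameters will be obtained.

PV units will be fitted to new piriform PV-Cre recordings, because a sparsely expressed reporter may mark a different cell type. Although fast-spiking in neocortex, G42 cells here are typically adapting, with roughly 450 MΩ resistance, 1 ms spikes and 70 Hz maximum firing. Using them would make modeled interneurons too slow and too easily recruited. Since evidence for these values is limited, we will z-score intrinsic properties across both lines and apply Ward's clustering. G42 cells that cluster apart will contribute nothing to the PV parameters.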